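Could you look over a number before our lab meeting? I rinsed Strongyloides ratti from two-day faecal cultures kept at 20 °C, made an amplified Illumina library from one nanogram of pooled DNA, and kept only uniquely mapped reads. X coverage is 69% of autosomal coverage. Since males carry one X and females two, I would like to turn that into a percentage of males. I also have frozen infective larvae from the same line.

A quick calculation would announce 62% males in a pool that may contain none. It uses 2(1 − R), where R is your depth ratio, and assumes females give 1. Amplified libraries of pure S. ratti females can give roughly 0.7. The suspected cause is poorer amplification of the X, which is about two percentage points lower in GC in an already AT-rich genome. Neither unique mapping nor extra reads repairs that.

I would proceed as follows.

1. Thaw your infective larvae, which are all XX, and make several one-nanogram libraries. Keep the enzyme, cycle count, sequencer and filters unchanged.
2. Average their X:autosome ratios to obtain b. This step matters most, because the low baseline rests on little evidence and does not appear in every laboratory.
3. Calculate the male fraction as 2(1 − 0.69/b), assuming each worm contributes equal DNA.
4. Repeat the calculation across the control values to gauge uncertainty. An answer far below zero means the calibration failed.

At the meeting, say that the result is provisionally compatible with an entirely female pool and that controls are pending.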